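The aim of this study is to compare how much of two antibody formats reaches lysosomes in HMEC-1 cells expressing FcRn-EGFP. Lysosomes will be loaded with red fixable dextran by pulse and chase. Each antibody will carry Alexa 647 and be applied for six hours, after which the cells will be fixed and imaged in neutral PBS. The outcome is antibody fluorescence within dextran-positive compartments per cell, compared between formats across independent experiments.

**Choice of preparation.** Fixation alone can mislead when the quantity of interest is receptor GFP in lysosomes. In these cells, that signal can be undetectable in ligand-containing dextran compartments, although permeabilized cells show it in LAMP-1-positive late endosomes/lysosomes. Our outcome is the antibody's Alexa 647 signal. This dye withstands both acid and proteases, so fixed, unpermeabilized cells are suitable.

**Samples.** Both formats will be applied at the same molar concentration to cells loaded with dextran in parallel. Coverslips will be fixed in 3.4% paraformaldehyde for 15 minutes at room temperature and rinsed into PBS. Each experiment will include cells without antibody to establish far-red background, and singly labelled cells to check bleed-through.

**Acquisition.** Fields will be chosen without viewing the antibody channel. Laser power, detector gain and section spacing will be held constant, at values that avoid saturation in the brightest sample.

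**Measurement.** An analyst unaware of the format will outline cells and build lysosome masks from the dextran channel, using one thresholding rule throughout. Background-subtracted Alexa 647 intensity will be summed within the masks for each cell. Values will be adjusted for the fluorescence per mole of each conjugate, so that heavier labelling is not mistaken for greater delivery.

**Comparison.** Cell values will be averaged within each independent experiment, which will serve as the unit of replication. We will calculate the ratio between formats within each experiment and report its geometric mean with a confidence interval.

**Interpretation.** Conclusions will concern where the antibody goes, and lysosomal GFP will not enter the calculation. Far-red signal above background within the dextran masks will be accepted as lysosomal delivery, and the study will proceed with fixation alone.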